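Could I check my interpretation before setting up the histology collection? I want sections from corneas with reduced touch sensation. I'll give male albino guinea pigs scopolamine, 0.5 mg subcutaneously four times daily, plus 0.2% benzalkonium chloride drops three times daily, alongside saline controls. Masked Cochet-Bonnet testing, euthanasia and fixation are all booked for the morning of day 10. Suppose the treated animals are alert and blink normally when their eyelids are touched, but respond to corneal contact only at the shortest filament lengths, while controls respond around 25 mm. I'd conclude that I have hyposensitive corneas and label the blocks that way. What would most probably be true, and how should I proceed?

A shorter Cochet-Bonnet filament delivers more pressure, so responding only at the shortest lengths indicates a raised threshold. Control values around 25 mm are plausible for guinea pigs and leave room to detect a decrease. The issue is whether the response is being lost at the cornea or farther along the path to the blink.

Systemic scopolamine could alter arousal or behaviour, but the animals are alert, and normal blinking to eyelid touch argues against general unresponsiveness or failure of the facial nerve and lid muscles. Dilated pupils could change visual responses to the approaching filament, yet that is unlikely to explain such a large deficit on actual contact. Masking limits observer bias. Humidity affects nylon stiffness, but testing both groups on the same morning makes this a shared influence.

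At the eye itself, reduced tearing should slow the clearance of benzalkonium chloride, and 0.2% is a strong exposure that can damage both epithelium and superficial nerves. Irritation can cause early hypersensitivity, but reduced mechanical sensitivity after nine days is entirely plausible. A drop given just before testing could add a transient effect, and an ulcer or surface plaque could make a particular contact site unrepresentative. Neither possibility gives much reason to doubt a marked, consistent group difference. Because fixation follows on the same morning, there is also little opportunity for recovery between the measurement and the tissue collected.

The corneas are most probably truly hyposensitive to touch, and confidence in that reading is fairly high. The collection should proceed as booked, with testing done before any morning drops and at a consistent corneal site. The blocks can be labelled as having reduced mechanical sensitivity after scopolamine and benzalkonium chloride, along with each eye's threshold. That label describes the measured function, while the histology can address how much nerve loss accompanies it.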